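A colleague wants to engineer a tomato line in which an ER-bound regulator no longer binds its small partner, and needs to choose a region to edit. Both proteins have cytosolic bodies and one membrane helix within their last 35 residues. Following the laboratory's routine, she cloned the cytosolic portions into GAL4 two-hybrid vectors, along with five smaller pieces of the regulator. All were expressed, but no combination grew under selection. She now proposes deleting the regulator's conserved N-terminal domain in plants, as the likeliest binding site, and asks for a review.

The edit should wait, because these plates cannot locate a binding site. Every construct lacks its tail anchor, a region that may form the interface or position the partners. Its removal alone could explain all the negatives, and the conserved domain might be dispensable for binding. Intact tail-anchored proteins can give selective GAL4 signals, so establish that baseline first.

1. Check both topologies. Clone each entire protein through its native stop codon, removing only a cleavable signal peptide if one exists.
2. Attach GAL4 domains at the N-terminus, making each protein as bait and prey. These four constructs are the primary test.
3. Use four matching constructs that end just before the helix, reusing existing clones where suitable.
4. In both orientations, test the intact pair, each single truncation and the double truncation. Score histidine and the stricter adenine selection, and check expression.
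5. Include empty vectors, an unrelated tail-anchored ER protein and, ideally, a close relative. Soluble controls cannot detect indiscriminate helix association.
6. Interpret the pattern. If only intact pairs grow, with negative controls and expressed deletions, the signal needs the anchor region. If the doubly truncated pair grows, the cytosolic portions suffice. If the unrelated protein supports growth, suspect stickiness. If nothing grows, move to split-ubiquitin or a plant assay.
7. Given a selective signal, shorten the regulator from its N-terminus while retaining the anchor. Repeat the controls for each fragment, since fragments can acquire new partners.
8. Confirm in plant cells by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags and comparing anchored with anchorless protein.

Only then choose an edit. Anchor dependence does not prove that the helices touch, because deletion also relocates the protein. Seek a change that disrupts binding while preserving abundance and ER localization. Evidence for this approach comes mainly from one transcription factor family, so her own comparisons must guide the choice.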